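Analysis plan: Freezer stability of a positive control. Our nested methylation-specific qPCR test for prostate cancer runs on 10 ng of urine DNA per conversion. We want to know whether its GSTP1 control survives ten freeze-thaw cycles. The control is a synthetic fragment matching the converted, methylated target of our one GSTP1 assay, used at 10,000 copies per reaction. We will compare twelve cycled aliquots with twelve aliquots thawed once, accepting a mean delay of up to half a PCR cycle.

The existing assay is sufficient. In low-input patient urine, assays on different regions and strands of one island often detect different men, which justifies running two. Here the template is an abundant synthetic copy of one target, so there is no scarce region to miss, no variation in methylation and no bisulfite conversion to fail. We will run all aliquots together and calculate the mean Cq difference, cycled minus once-thawed, with its 95% confidence interval. We will approve ten freeze-thaw cycles if the upper limit is below 0.5.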